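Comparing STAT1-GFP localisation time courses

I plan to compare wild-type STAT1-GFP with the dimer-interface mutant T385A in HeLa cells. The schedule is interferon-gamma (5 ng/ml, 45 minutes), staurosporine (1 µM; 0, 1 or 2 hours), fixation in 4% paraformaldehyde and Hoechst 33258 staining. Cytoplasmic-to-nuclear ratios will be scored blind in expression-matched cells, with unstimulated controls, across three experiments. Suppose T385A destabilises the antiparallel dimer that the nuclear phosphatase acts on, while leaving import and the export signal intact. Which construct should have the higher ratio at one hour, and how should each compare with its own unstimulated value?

Wild type should have the higher cytoplasmic-to-nuclear ratio at one hour. It should be back near its unstimulated value, while T385A should remain well below its own.

Interferon-gamma drives both into the nucleus. Staurosporine then blocks further JAK phosphorylation, so dephosphorylation sets the pace of exit. Wild type is quickly dephosphorylated and exported. T385A adopts the phosphatase-sensitive antiparallel conformation poorly, so it stays phosphorylated and nuclear for longer, despite its intact export signal.

Could staurosporine's broad kinase inhibition create the difference? That would require a separate effect selective for one construct, which is unlikely with identical, brief treatment and the same transport signals. The drug reveals their different dephosphorylation rates.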